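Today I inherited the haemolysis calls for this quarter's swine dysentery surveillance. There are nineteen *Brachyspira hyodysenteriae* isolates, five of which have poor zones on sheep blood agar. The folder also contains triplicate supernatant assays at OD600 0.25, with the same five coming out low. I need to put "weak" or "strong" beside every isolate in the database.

Those five have to stay unresolved for now. Some strains only become strongly haemolytic in denser culture, and such a strain could give precisely these plates and triplicates. More repeats at 0.25 would never expose it.

I'll grow independent cultures and harvest at OD600 0.25 and 0.55, within about 0.05, with a strong reference and a weak control matched at both. If our medium or photometer differs, pilot curves will set equivalent points. Supernatants go onto washed sheep erythrocytes, diluted if lysis saturates. Using sterile broth and detergent controls, I'll convert absorbance to percentage lysis as 100 × (sample − broth)/(detergent − broth).

Each density gets its own comparison with the reference, corrected for multiple testing and judged against control variation. Only isolates clearly lower at both get "weak". Any that close the gap get "strong in capacity", flagged as density dependent.

I can't predict how many will change, since the evidence is sparse. Nor is 0.55 a validated cutoff, so I'll harvest later wherever activity keeps rising.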